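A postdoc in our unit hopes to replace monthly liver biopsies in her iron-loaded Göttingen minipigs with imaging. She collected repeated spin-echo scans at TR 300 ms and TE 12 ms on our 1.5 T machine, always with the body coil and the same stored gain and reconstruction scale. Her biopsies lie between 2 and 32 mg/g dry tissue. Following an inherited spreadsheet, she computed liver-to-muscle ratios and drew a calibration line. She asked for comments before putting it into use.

The most useful revision is to try the calibration without the muscle column. A reference tissue is meant to cancel changes in scanner scaling, but your stored settings already hold that scaling steady. Meanwhile, a muscle reading that happens to be low makes the ratio high and the liver seem less loaded than it is. Short TR with iron below about 34 mg/g is where this trade is most likely to go against you. Muscle's long T1 may leave its signal weak and erratic, although that mechanism is unproven.

I suggest reworking the data in this order.

1. Verify that each liver value, S, is the mean of roughly 10 × 10 mm of homogeneous tissue on a central slice, with no vessels or artifacts. Retain the matching paraspinal value from that slice for comparison.

2. Regress the natural log of biopsy iron on untransformed S, giving ln(iron) = a + b × S. Passing–Bablok regression will do for a first look, and the slope should be negative. Estimated iron is exp(a + b × S).

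3. Account for the monthly repeats with a mixed model in which animal is a random effect and residual variance changes with signal.

4. Fit the ratio in the same way, and compare residual scatter over your working range. Keep muscle only if the error falls. Rank correlation cannot settle this, since two measures can order the pigs identically yet differ in precision.

5. Cross-validate by omitting whole pigs, and plot prediction errors as percentages of the biopsy values.

6. Add regular phantom scans. S has arbitrary units, so drift will bias the curve, and a different gain, coil, scaling or scanner will invalidate it. Working across such changes requires a reference or relaxometry.

This advice rests on sparse evidence, especially at your TR, so let steps 4 and 5 show how much you gain. Validate separately if any livers become fibrotic.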